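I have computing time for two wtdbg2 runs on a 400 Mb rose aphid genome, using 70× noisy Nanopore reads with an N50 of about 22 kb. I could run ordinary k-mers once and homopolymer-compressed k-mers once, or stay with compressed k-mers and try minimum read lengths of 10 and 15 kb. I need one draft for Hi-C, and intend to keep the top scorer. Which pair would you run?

One pair varies how matches are sought, while the other varies how much data goes into the same search. Attempts that look in different ways can make different mistakes, and then their value lies partly in covering for each other. Keeping only the top scorer throws that value away.

Switching seed type probably changes which overlaps wtdbg2 sees. Changing the cutoff may alter the assembly too, but leaves the other kind of seed untried. Either staying with one seed or discarding the runner-up could cost you genes and joins.

Run both seed types, and hold on to both results. They can recover different genes and break in different regions, so a merge can be better than either in completeness and contiguity, though the evidence comes from only one species.

Use `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`, each with `-L 15000`. Check which BUSCO identifiers are complete in each, even if the totals match, and align the drafts for spanned breaks. If they are complementary, make the more complete one the quickmerge query, with `-ml 10000` and `-l` near the other's N50. Polish and scaffold the merge provided that it improves on both raw inputs in genes and contiguity, without swelling in size or duplication.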